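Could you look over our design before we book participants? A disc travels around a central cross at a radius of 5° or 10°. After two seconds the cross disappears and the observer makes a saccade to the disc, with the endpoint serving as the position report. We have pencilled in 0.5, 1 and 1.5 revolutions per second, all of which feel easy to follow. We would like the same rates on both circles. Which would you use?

I would stay at or below about 0.32 rev/s. Saccades fall short long before attentive tracking fails, even with your preview. In your fastest outer condition, expect them to cover only about 60% of the radius, probably for reasons of saccade programming.

First decide the lowest gain g, or amplitude divided by radius, that you can accept. The linear speed ceiling is −100 ln[(g − 0.39)/0.56], about 20°/s for g = 0.85. Dividing by 2πR gives 0.64 rev/s at 5° and 0.32 at 10°. Shared rates must obey the lower figure.

Next, pilot a stationary disc and speeds on either side of each ceiling, blanking the disc at saccade onset to limit adaptation. Retain short saccades, because discarding them conceals the loss. Refit gain against speed with observer random effects and adjust the ceilings. Scaling by linear speed is provisional, so test whether radius adds anything. Analyse direction separately from amplitude.

If you need 1.5 rev/s, consider having observers hold fixation and give a perceptual report.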